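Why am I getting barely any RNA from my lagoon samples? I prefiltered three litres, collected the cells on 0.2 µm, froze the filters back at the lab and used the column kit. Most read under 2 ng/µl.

My best bet is that RNA is being lost between filtering and freezing, especially if the filters travelled unpreserved, with incomplete lysis a close second. Three litres of lagoon water should usually give hundreds of nanograms or more. I'd work through these in order:

1. The cells waited too long. Filter on site for no more than 15 to 20 minutes, even if that means less water. Put the filter straight into liquid nitrogen or dry ice, then store at −80 °C. Otherwise, cover it in RNAlater, refrigerate overnight and freeze, draining it well before extraction.
2. The cells aren't lysing off the filter. Add lysis buffer with 1% beta-mercaptoethanol before it thaws, using enough to cover the cut-up membrane. Bead beat with 0.1 mm beads for two 45 second bursts, cooling between, then load all the cleared lysate with the ethanol scaled to match.
3. The prefilter is taking the biomass. Lagoon cells often sit on particles, and a clogged prefilter catches free cells too. Extract it as well, and use a 20 µm mesh if you want the whole microbial community.
4. The column is recovering poorly. Humic material can interfere, so try RNeasy PowerWater if the lysate is brown. Check that ethanol was added to the wash buffer, and elute in 30 µl, passing it through twice.

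To tell these apart, filter one water sample in replicate and compare your usual handling, immediate freezing, and immediate freezing plus bead beating. Extract a prefilter and a small fresh E. coli pellet alongside. A poor yield from the pellet points to the kit or technique. Measure with a high sensitivity fluorescent RNA assay, because NanoDrop is unreliable at this level.

If yields stay low, pool two or three filters and use TRIzol with bead beating, followed by column cleanup. Keep your existing extracts, too: 1 ng/µl in 50 µl is 50 ng, often enough for RT-qPCR or a low input library if the RNA is reasonably intact.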